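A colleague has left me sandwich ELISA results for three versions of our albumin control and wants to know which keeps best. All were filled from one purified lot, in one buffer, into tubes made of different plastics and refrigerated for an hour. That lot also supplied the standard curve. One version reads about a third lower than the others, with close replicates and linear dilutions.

These readings arise when one antibody captures albumin and another detects what is held. Different protein variants can respond unequally in that arrangement despite matching affinities, and would then need separate standards. Here, however, every sample and the calibrator came from one lot. Only the tubes differ, so the shared curve is appropriate. I will interpolate as usual, multiply by the dilution and divide by the starting concentration to get recovery. I will report the low value as a loss, probably to the tube wall, and recommend the plastic with the best recovery.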